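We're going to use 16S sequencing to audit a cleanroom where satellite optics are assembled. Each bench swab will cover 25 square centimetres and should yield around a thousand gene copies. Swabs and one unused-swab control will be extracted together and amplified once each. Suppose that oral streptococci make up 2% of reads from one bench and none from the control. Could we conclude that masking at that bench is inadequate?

That argument leans on a zero from a single control, in an assay sensitive enough to detect individual molecules. At that scale, identical treatment doesn't give identical backgrounds. An impurity averaging one copy per reaction misses over a third of reactions by luck, and rarer ones miss most of them.

Minor reagent contaminants fall in this range, and many are ordinary oral bacteria. A streptococcal fragment from the kit could therefore land in the bench reaction, skip the control, and get a careful technician blamed. Its absence from the control doesn't show that it came from the bench.

To interpret the 2%, you need a comparison inside that same reaction. Amplify about five separate portions of the control extract and see whether one contaminant consistently dominates. If so, take the control's five most abundant contaminants and find which is highest in the bench sample.

Should that one hold 30% of reads, your streptococci fall below the starting cutoff of a fifth of it, or 6%, and are omitted. Should it hold 5%, they are likely present, as long as every control lacks them. Only if it holds less than 2% would you accept them outright, and even then they might have come from whoever did the swabbing.

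If no contaminant dominates reliably, run replicate PCRs of the bench extract, and pursue the streptococci only if they keep appearing without an explanation in the controls.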